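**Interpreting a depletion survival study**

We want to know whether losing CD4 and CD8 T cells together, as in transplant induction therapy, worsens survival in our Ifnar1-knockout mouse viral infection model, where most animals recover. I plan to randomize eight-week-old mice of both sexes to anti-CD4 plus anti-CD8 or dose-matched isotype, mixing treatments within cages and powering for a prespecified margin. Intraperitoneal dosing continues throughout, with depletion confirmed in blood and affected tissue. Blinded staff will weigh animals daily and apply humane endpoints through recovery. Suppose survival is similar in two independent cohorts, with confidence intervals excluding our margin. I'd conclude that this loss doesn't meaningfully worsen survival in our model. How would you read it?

With a null result, my first question is whether the treatment actually removed the cells. Antibodies can clear blood while sparing tissue T cells, and cells can return during infection. Here dosing continues throughout and depletion is confirmed in the affected tissue as well as blood, so failed depletion is an unlikely explanation.

Next I wonder whether the study could have shown harm. Most animals recover, leaving plenty of room for survival to fall. Confidence intervals that exclude a prespecified margin in two cohorts are evidence against a meaningful effect, which says much more than a nonsignificant difference would. Following animals through recovery also reduces the chance of missing delayed deaths, and the matched isotype accounts for injections and antibody load.

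The biology could be more complicated than the survival curves suggest. Removing both subsets might eliminate protection and immunopathology together, with the effects canceling. That would undermine a claim that T cells play no role, but you are asking about the net effect of losing both, so cancellation is a legitimate answer. Likewise, depleted survivors might clear virus more slowly or develop poorer memory, but your conclusion concerns neither. Ifnar1 deficiency alters antiviral immunity, and clinical induction often affects other cells and comes with additional drugs. Those points would matter for a claim about transplant patients, whereas you have confined yours to this model.

I would go ahead as planned and read the result as you do: combined CD4 and CD8 depletion is unlikely to worsen survival by as much as your margin in this model over the period observed. I'm confident in that reading, and none of the risks I considered calls for a change.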